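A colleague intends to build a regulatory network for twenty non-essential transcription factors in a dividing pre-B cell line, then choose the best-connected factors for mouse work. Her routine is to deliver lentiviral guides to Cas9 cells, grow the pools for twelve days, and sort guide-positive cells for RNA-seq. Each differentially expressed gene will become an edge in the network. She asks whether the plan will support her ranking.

The harvest date could distort the ranking, since a factor whose signature has faded will look poorly connected. In mouse Hoxb8-FL pools, Gata3 loss gives a distinct response on days 3–5 that is missing from day 7 onward. Whether her factors do likewise is an open question, and laboratories' results are mixed. She should therefore sample the same cultures on days 4 and 12, each with same-day safe-locus controls. I recommend drawing the edges from day 4, and accepting day 12 only for factors whose response proves equally strong then.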